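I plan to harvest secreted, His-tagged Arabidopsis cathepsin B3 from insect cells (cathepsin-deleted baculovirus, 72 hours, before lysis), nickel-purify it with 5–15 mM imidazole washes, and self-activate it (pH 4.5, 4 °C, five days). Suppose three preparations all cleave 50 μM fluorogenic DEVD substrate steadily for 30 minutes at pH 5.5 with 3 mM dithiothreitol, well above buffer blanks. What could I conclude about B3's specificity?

I start with what DEVD substrates were designed for: animal caspases, which have a strict requirement for aspartate before the cleaved bond. Reading DEVD cleavage as a statement of specificity relies on that selectivity. B3 is a papain-family protease, and these choose substrates largely through a hydrophobic residue at P2 while tolerating a range of residues at P1. DEVD supplies valine at P2, so cleavage is plausible without any special preference for aspartate.

The assay also relies on B3 being the only relevant protease present. Could an insect enzyme survive those mild imidazole washes? Buffer blanks wouldn't reveal it, and it could recur in every preparation. However, the main suspect, viral cathepsin, has been deleted. Host caspases are efficient enough to matter in traces, but they are cytosolic, the harvest precedes lysis, and five days at pH 4.5 followed by an assay at pH 5.5 strongly disfavours them.

Secreted host cathepsins would tolerate those conditions. Still, they are untagged and should be scarce beside overexpressed, nickel-enriched B3. As a rough illustration, a 1% contaminant would need a hundred times B3's specific activity to supply half the signal, and I see no reason to expect that of a related cathepsin. If a gel shows predominantly B3, processed to its mature size, I consider contamination an unlikely explanation. An identically prepared catalytic cysteine mutant would make the attribution firm.

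I would conclude that activated B3 very probably accepts DEVD, cleaving after aspartate under acidic, reducing conditions, and so has caspase-3-like activity in that operational sense. One substrate at 50 μM doesn't tell me whether it prefers that sequence or cleaves it in plants. To establish preference, I would compare kcat/Km for DEVD with other caspase substrates and with cathepsin substrates such as Z-FR-AMC and Z-RR-AMC.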